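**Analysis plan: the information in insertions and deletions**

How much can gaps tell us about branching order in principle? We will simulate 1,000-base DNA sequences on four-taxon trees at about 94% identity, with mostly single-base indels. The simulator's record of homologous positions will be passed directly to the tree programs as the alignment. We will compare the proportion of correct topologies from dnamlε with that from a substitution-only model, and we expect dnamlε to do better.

That expectation is sound. The indel model loses its topological advantage at this identity when ClustalW places the gaps and its mistakes are counted as evidence. Here the simulator supplies the true alignment, and our question concerns no alignment pipeline, so realigning would measure something else. The indels are also short enough to suit a column-by-column model, making a relative gain of around 15–20% in correct trees a reasonable expectation.

We will run both methods on the true alignments as planned and report the paired difference with its standard error.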